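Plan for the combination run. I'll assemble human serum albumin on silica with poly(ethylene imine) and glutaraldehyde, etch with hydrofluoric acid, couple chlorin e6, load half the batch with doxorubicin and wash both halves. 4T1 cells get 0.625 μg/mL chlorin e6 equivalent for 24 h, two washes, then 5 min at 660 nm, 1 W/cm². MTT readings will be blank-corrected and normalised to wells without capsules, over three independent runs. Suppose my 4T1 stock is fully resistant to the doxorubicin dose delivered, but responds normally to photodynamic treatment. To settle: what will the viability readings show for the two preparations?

I'll start with what the shell carries forward. Poly(ethylene imine) can damage membranes, but crosslinking to albumin ties much of it down. Glutaraldehyde mostly reacts or washes out, and etching turns silica into soluble fluorosilicate, which leaves with the acid during washing. Could the remainder kill cells? To obscure the comparison it would have to kill most of them, which seems unlikely for washed capsules diluted to about 1 µM chlorin e6. Both halves also share the carrier, so modest toxicity would lower both readings together.

Next I follow the drugs. Coupled chlorin e6 stays with the shell, and capsules lost during loading are compensated for by dosing on chlorin equivalents. Doxorubicin either washes away, leaks into the medium or enters cells, where by the premise it does no harm. Loading could alter capsule uptake or quench some excited chlorin, but I see no reason to expect a large change, and doxorubicin barely absorbs at 660 nm. The two washes remove most external material, leaving similar amounts of photosensitiser in both sets of cells.

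The light then delivers 300 J/cm², a generous dose that should generate plenty of singlet oxygen even as the chlorin bleaches. It may also free trapped doxorubicin, but cells fully resistant to the delivered dose should tolerate that. Finally, survivors reduce MTT to formazan. Could retained doxorubicin add colour that the blank misses? It absorbs mainly near 480 nm, and the trace left after washing should be negligible beside formazan at 570 nm.

I therefore expect both illuminated preparations to show substantially reduced viability relative to the capsule-free wells, and to be about equal, with no added benefit from doxorubicin. The killing will be essentially photodynamic, although its exact percentage can't be predicted from these details. Matching wells kept dark should read near 100% for both and would confirm that attribution.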